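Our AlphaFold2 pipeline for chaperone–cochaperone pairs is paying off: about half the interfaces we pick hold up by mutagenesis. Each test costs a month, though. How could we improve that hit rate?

Half is respectable, and my best bet for improving it is to use your tested interfaces to recalibrate selection. Compare hits and misses on ipTM, interface PAE, interface pLDDT and agreement across seeds, then adopt a simple cutoff on whichever separates them best. If you use monomer weights with unpaired alignments, include Rosetta interface energy after constrained relaxation. Wrong poses from that setup often barely touch, so energy can separate them better than confidence. It doesn't always, so check it on your hits and misses first.

Before committing a month, run AlphaFold-Multimer v3 with all five models and five to ten seeds, on both full-length proteins and isolated domains. Favour interfaces that recur, have conserved contacts and show PAE below about 5 Å. Agreement from AlphaFold3 or Boltz adds some support.

Chaperones also have particular traps. Hsp70 and Hsp90 interfaces depend on nucleotide state, so model the relevant conformation using templates, and include Hsp90 as a dimer. Distrust a disordered segment sitting in a client-binding site, since it may simply be treated as substrate. Check too whether a known J-domain or TPR–EEVD contact could maintain binding when you mutate a secondary interface.

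Some misses may therefore be correct models with uninformative mutations. Choose buried hotspots using Rosetta or FoldX, try charge reversals or bulky substitutions on both partners in parallel, and confirm folding.

Finally, put a cheaper screen ahead of the full test. Peptide competition for short motifs, or a split-luciferase panel for domain interfaces, can eliminate weak candidates in a week or two once established.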